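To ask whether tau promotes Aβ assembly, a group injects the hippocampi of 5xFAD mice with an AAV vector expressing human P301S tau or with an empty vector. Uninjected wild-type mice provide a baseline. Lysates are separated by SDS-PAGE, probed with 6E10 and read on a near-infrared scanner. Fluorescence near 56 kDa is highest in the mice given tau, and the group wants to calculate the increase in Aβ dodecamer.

Fluorescence at one position sums everything detected there:

Signal = A + T + B.

Here A is APP-derived material, T is any signal dependent on human tau, and B is background, including IgG. T must be considered because tau-only transgenic brain can give a 6E10 band near 55 kDa.

Wild-type mice supply B, and empty-vector 5xFAD mice supply A + B. Adding tau could raise A or introduce T, so neither control explains the increase. Exposing T requires human tau without human APP.

Therefore, give non-transgenic littermates the same tau vector, matching dose, age, region and extraction, and run their lysate alongside. Probe duplicates with secondary alone to assess IgG, and for total human tau to compare migration and confirm that the control contains at least as much tau.

If this control shows the band, exclude the matching signal from Aβ totals until identified. Subtraction fails because T need not be equal across groups.

Tau binding remains unconfirmed, and the sparse evidence does not cover vector expression. Test it by comparing tau immunodepletion with mock depletion.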